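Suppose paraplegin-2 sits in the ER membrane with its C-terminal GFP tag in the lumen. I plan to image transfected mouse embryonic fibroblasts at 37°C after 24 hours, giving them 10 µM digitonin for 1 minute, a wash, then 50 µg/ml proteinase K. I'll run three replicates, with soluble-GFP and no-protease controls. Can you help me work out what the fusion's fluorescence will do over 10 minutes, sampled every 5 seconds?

A luminal GFP tag should stay fluorescent, because proteinase K cannot cross an intact ER membrane. If digitonin also opened the ER, the tag could be clipped off and lost, making it look cytosolic. However, digitonin permeabilises cholesterol-rich membranes, and the ER has far less cholesterol than the plasma membrane. One minute at 10 µM, followed by a wash, is too mild to make ER damage a realistic concern.

Soluble GFP should drain away within roughly a minute or two, confirming that the cells are open. Your fusion should keep its ER-localised signal for the full 10 minutes, tracking the no-protease control with at most a gentle decline from photobleaching.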